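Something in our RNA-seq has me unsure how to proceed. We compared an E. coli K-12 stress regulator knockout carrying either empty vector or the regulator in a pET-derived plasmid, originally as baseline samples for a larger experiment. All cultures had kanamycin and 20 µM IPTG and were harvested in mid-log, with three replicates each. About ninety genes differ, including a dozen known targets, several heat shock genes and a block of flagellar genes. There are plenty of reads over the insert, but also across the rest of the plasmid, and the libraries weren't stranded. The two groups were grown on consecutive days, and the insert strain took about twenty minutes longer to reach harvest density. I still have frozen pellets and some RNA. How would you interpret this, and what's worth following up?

My best reading is that the plasmid makes enough regulator to complement the knockout, with a day effect mixed in. The dozen known targets are the strongest evidence, provided they move in the expected direction. Ordinary K-12 lacks T7 RNA polymerase, but T7lac plasmids can still give IPTG-dependent expression, probably through host polymerase. On a high-copy backbone, 20 µM IPTG can be enough to put a scarce regulator above its native level. Standard pET has fewer copies, so your level needs measuring. If yours is a DE3 derivative, 20 µM IPTG could give substantial expression. Either way, don't treat the insert strain as a regulator-free baseline.

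The insert reads alone don't prove expression. Coverage across the plasmid could come from backbone transcription or residual DNA, and unstranded libraries can't distinguish sense from antisense. Fairly flat coverage would suggest DNA, whereas peaks and steps would suggest transcription.

I'd give the other genes less weight. The heat shock response and slower growth could reflect the burden of making or misfolding the protein. Flagellar genes are very sensitive to growth conditions and to insertion sequences upstream of flhDC, so they may reflect the day or the clone. Because day and plasmid are completely confounded, no batch correction can separate them.

Start with a Western on the pellets, using a tag or regulator antibody, or targeted mass spectrometry if you have neither. With a regulator antibody, include wild-type cells to compare with the native level. Also treat the RNA with DNase again and run strand-specific RT-qPCR for the insert, including no-RT controls. Protein or sense transcript would support expression, although a blank Western wouldn't exclude a small, active amount.

The most useful follow-up is to grow three fresh transformants each of empty vector, insert and an early-stop insert on the same day, with 0, 5, 10 and 20 µM IPTG, alongside wild type with empty vector. Even the uninduced insert strain may contain regulator, so blot each dose. Harvest at matched density and measure four known targets plus ibpA, dnaK and fliC by qPCR. Changes that recur only with the intact insert depend on the protein, and those that vanish were probably day or clone effects. For the larger experiment, the existing plasmid may serve at a dose chosen by blot if modest overexpression is acceptable. For native levels, I'd use single-copy complementation from the native promoter. In either case, use stranded libraries and have every group represented on each day.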